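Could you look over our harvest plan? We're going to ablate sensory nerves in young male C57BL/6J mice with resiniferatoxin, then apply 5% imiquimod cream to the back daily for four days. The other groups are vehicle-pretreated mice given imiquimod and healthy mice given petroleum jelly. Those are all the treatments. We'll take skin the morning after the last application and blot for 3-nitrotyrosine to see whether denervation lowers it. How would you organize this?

Your next-morning harvest suits this question. Collection time becomes a problem in this model when the treatment is tempol, which lowers the 3-nitrotyrosine signal within 30 minutes of injection but leaves it back at diseased levels by 24 hours. Your intervention is sensory denervation, and its reduction of the signal shows at an ordinary endpoint.

Take the same region of treated back skin from every mouse, alternating among the three groups, and snap-freeze each piece immediately. Homogenize in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS with protease and phosphatase inhibitors. Run 50 µg per lane, with all groups represented on each gel, then transfer to PVDF and block in 5% skimmed milk. Use clone 39B6 at 1:500 overnight at 4°C, followed by anti-mouse IgG at 1:2000 and chemiluminescent detection.

Divide each whole-lane intensity by its GAPDH intensity. Compare healthy with vehicle-pretreated skin for the disease effect, and vehicle-pretreated with denervated skin for the effect of nerve loss. Book the harvest for the morning you planned.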